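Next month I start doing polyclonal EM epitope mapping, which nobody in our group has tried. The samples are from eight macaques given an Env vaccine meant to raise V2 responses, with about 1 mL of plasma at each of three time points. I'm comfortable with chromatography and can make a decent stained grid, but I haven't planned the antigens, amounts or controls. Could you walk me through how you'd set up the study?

I'd use negative stain on polyclonal Fab bound to a soluble trimer matching the vaccine, and pilot it on spare plasma before committing all 24 samples.

Make about 1 mg of stabilized, native-like trimer, plus smaller batches of a V2 epitope mutant and a heterologous trimer for follow-up. Check them by stain and PGT145 binding, if your strain binds it. Run ELISAs first, then start with the peak time point from your best responders.

For each sample:

- Heat inactivate at 56°C for 30 to 60 minutes, following your macaque biosafety rules. Purify IgG from 0.5 mL on protein A or G, expecting roughly 3 to 6 mg, and bank the rest.
- Digest with cysteine-activated papain for about four to five hours at 37°C, and quench with iodoacetamide. Remove Fc and intact IgG with protein A, then size the Fab. Check a gel, since leftover IgG crosslinks trimers.
- Incubate 15 µg of trimer with 0.5 to 1 mg of Fab overnight at room temperature. The large excess is needed because little of the Fab is specific.
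- Separate on Superose 6 Increase, following 215 nm, and promptly stain at about 0.02 mg/mL with 2% uranyl formate.
- Collect 100,000 or more particles and classify in C1 from a low-pass filtered unliganded trimer, then use focused classification around the apex.

Include trimer alone, preimmune or naive Fab, and naive Fab spiked with a known apex Fab to test sensitivity. Keep amounts and particle numbers consistent, and report epitopes detected per animal and time point, since class sizes are only semiquantitative.

Expect base antibodies to dominate if the immunogen was a soluble trimer. Also count trimer fragments, because some antibodies cause disassembly, though Fab seen only on single protomers may just need a more open trimer.

Most importantly, no apex density doesn't mean no V2 response. Many V2 antibodies recognize conformations absent from closed trimers, so run V1V2 scaffold and V2 peptide ELISAs alongside. If V2-positive animals show no apex Fab, see whether their plasma neutralizes virus better without the N156 glycan. If so, try a stabilized N156Q trimer alongside the parent, since loosening the apex can expose V2 on intact trimers. It may not work in your strain or with polyclonal Fab. Some N156 mutants bind PGT145 poorly or misfold, so check binding before purifying on PGT145, and confirm intact trimers by stain before adding Fab.

Confirm apex hits with your V2 epitope mutant, and reserve cryo-EM for the best one or two animals.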